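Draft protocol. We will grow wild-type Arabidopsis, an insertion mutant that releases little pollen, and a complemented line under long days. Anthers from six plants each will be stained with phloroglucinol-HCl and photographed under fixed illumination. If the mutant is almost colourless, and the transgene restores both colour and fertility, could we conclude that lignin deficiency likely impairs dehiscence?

Comments. One reaction is standing in for a whole, chemically variable material. Such tests score unrecognised variants as absent. In zebrafish egg sugar chains, for instance, an enzyme used to reveal terminal galactose misses it when it sits on another galactose, although ordinary controls work.

Phloroglucinol responds chiefly to coniferaldehyde residues, so you could infer an unlignified wall where lignin remains. Almost colourless anthers can retain autofluorescence, probably through altered composition, and open on time, shedding little because their pollen aborts. How often is unknown. Even "likely" is therefore unsupported, and rescue doesn't help, since one gene can affect two traits independently. Add these steps.

1. Section stages 11 to 13 and stain with toluidine blue. Look for an open septum at 12 and stomium at 13.
2. Apply Alexander stain to intact anthers. Filled grains are purple, and aborted ones green and collapsed.
3. Compare endothecium autofluorescence at identical settings, exciting at 405 nm.
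4. Claim failed dehiscence only if opening is late or absent, with pollen inside.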